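Millimetre-sized gypsum crystals heated at 100–150 °C keep their shape and develop aligned surface needles, yet bulk X-ray diffraction shows unoriented bassanite. Gypsum ground before heating yields bassanite grains that diffract electrons as single crystals over submicrometre areas, suggesting topotaxy, or inheritance of the parent's lattice orientation. Relying on large crystals can therefore make you miss topotaxy or, from surface images, overstate bulk alignment.

A likely explanation, though not established, is that trapped water dissolves gypsum and precipitates unoriented crystals, which fits the cavities and random fibres inside partly converted pieces. Alternatively, shrinkage and cracking could rotate locally oriented domains, which a wide X-ray beam averages into rings.

The following route is workable under either explanation, although it isn't established whether grinding or the smaller probe makes the difference.

1. Grind the gypsum to micrometre-sized grains, then heat it for 1 hour at 130 °C.
2. Sieve below 35 µm, sonicate for 20 seconds in absolute ethanol and deposit on carbon-coated grids.
3. Record electron diffraction from areas about 400 nm across in several grains. Limit the dose on bassanite to about 3,400 electrons/Å² at 200 kV, because prolonged exposure produces insoluble anhydrite and unoriented calcium oxide.
4. Reject patterns that show calcium oxide rings or, viewed along [010], have lost the weak h0l spots with odd l.
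5. Treat single-crystal bassanite patterns as support for topotaxy in small grains only, since grinding may change the mechanism. Establishing an orientation relationship requires indexing the same grain before and after conversion.

To check whether large crystals would serve, cleave 1 mm pieces and narrow flakes tens of micrometres thick from one crystal. Heat them together as above, recording identical rotation X-ray measurements before and after. Judge only bassanite reflections, because leftover gypsum mimics inherited orientation. If both give spots or arcs aligned with the parent, rather than rings, keep using large crystals. If only flakes do, use flakes. Otherwise, try low-dose electron diffraction before rejecting topotaxy. This can show that size matters, but not why.

This behaviour is known for one pure natural gypsum, with powder heated only at 130 °C. It isn't established for intermediate sizes, other sources, humid or sealed heating, or other hydrates. Direct before-and-after orientation relationships are established only for beam-driven conversion to insoluble anhydrite in vacuum, where alignment can be imperfect.

For a large piece's average texture, use bulk diffraction on it intact. For surface geometry, use scanning electron microscopy. To measure conversion, use ordinary diffraction or weighing on samples kept dry. To learn whether orientation can survive dehydration, grind before heating and use low-dose electron diffraction.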